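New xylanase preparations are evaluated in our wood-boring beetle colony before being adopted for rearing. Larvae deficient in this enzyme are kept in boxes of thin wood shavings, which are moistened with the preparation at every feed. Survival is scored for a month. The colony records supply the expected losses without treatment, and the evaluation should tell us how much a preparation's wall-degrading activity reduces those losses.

1. Test active xylanase, inactivated xylanase, equal-mass albumin and carrier alone, all with identical wetting agent. Wood protein is scarce and hard for these larvae to reach, so even a dead preparation may beat carrier by feeding them.

2. Assume the inactive and albumin groups will recover halfway, for example to 50% between 20% and 80%. Check with a preliminary batch, because this expectation rests on little evidence and may not transfer to wood.

3. For survival fractions x and y, allocate 7.85 × [x(1−x) + y(1−y)]/(x−y)² larvae per treatment for 80% power at two-sided 5% significance. That means 36 here, but about 135 if the middle groups reach 35% or 65%. Scale by 1 + (m−1)ρ, since the m larvae in a box share a correlation ρ.

4. Verify inactivation, and confirm activity in carrier and gut, so that each treatment is what its label says.

5. Using Cox regression clustered by box, credit the activity only with its advantage over inactivated material. Albumin's advantage over carrier reflects protein supply. If inactivated material surpasses albumin, check for leftover activity or contaminants.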